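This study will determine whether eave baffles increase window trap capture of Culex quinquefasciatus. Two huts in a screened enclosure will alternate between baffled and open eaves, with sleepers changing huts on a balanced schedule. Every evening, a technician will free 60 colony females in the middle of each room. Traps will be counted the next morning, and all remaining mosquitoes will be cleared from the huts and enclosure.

We will compare the proportion trapped out of 60 by ordinary binomial regression, adjusting for hut, sleeper and date, and report the baffle effect with its confidence interval.

Where mosquitoes must find their own way in, baffles can leave fewer in the room and inflate the trap's share without raising its catch. Here a fixed number begins indoors, so a higher proportion will be read directly as greater capture. Since other groups' results vary and may not transfer, the analyst should confirm that both huts show the same direction of effect.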